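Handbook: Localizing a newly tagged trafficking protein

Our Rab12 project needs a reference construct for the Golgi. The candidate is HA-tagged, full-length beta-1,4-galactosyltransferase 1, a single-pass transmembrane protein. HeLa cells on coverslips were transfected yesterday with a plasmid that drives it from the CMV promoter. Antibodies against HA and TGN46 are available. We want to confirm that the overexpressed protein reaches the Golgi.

1. Consider whether the protein has a cytosolic pool. Overexpressed Rab12 does, and it can obscure the Golgi regardless of tag position. That calls for brief cold digitonin and a washout before fixation, checked against unextracted cells because labs report mixed outcomes. This enzyme spans the membrane, so it has no such pool and ordinary fixation is right.
2. Rinse in PBS and fix directly in 4% paraformaldehyde for 15 minutes. Extracting first would risk losing cells for no benefit.
3. Rinse again, then block for 30 minutes in PBS with 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine. Serum limits nonspecific binding, Triton admits antibodies, and glycine quenches fixative.
4. Apply both primary antibodies, wash, and add fluorescent secondaries. Include untransfected cells to establish background.
5. Compare HA with TGN46, expecting overlapping or closely adjacent ribbons. Read the pattern as usual. A network extending through very bright cells suggests protein held in the endoplasmic reticulum, so favor moderately expressing cells.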